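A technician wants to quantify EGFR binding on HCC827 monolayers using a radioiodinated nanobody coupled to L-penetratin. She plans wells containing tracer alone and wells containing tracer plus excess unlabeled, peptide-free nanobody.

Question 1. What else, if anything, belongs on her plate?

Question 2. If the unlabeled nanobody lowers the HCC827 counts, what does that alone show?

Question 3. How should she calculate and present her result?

Answer 1. Add verified EGFR-free cells, preferably an HCC827 knockout, with and without blocker under matching conditions.

Answer 2. It shows blockable binding, which could exceed receptor binding. This conjugate is partly blocked even on nominally receptor-negative HEK293 cells.

Answer 3. She should find each line's loss of counts with blocker. If the knockout's loss exceeds replicate scatter, she should first try HCC827 loss minus knockout loss. That unvalidated correction takes displaceable background to be equal, so she should give both the original loss and the corrected value, marking the latter as estimated.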